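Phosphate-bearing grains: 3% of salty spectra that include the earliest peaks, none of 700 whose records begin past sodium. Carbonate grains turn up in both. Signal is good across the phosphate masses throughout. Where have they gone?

My best bet is that they were recorded but never classed as salty. You would expect about 21 among the 700, so chance is no explanation.

- Sodium helps define the salty class, and records triggered by its arrival lack that line. Carbonate grains remain recognisable by their cluster peaks, but phosphate grains lack those clusters and can drop out, however good the signal.
- The grain itself helps decide when recording starts. If phosphate grains are saltier, larger or faster, they may always trigger early, while carbonates span both modes.
- The late records may have a shifted mass scale, though correctly placed carbonate peaks would largely exclude this.

To separate these, crop your known phosphate spectra to start past sodium, then recalibrate and classify them blind. If they vanish, see which label they receive and search late records with that label, including unassigned ones outside your 700. Anchor the masses on surviving peaks and look for 125, 165 and 187 u together, taking care over carbonate at 129 u.

If classification is the cause, quote the 3% with its counting error, and compare phosphate with carbonate only among the early, impact-triggered spectra. Pooling both groups gives a conservative low estimate.

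If they survive cropping, compare trigger source, impact charge, speed and observing period between groups, and stack the late spectra to look for weak phosphate. If phosphate grains simply trigger early and none are being lost, quote abundance over both groups combined, since 3% would overstate it.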